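Integrate fluorescent fusions to label spores consistently

In Bacillus, plasmid-borne fluorescent fusions to proteins of the exosporium, the outermost spore layer, leave some spores dark even when nearly all retain antibiotic resistance. In bench experience, the dark share is often substantial. Marker retention therefore overestimates labeling, and dark spores can be mistaken for natural variation.

When proportions matter, integrate the fusion into the chromosome in single copy. Expect dimmer signal, but roughly nine in ten spores or more labeled.

Resistance shows only that a viable spore carries the marker, whereas labeling depends on the mother cell. Why spores stay dark is unknown. Some mother cells may receive too little plasmid, or the fusion may assemble poorly at high dosage.

1. Integrate at a neutral site, such as the amylase locus.

2. Keep the native promoter and ribosome binding site. Swapping these between related proteins can swap their localization patterns.

3. For two colors, a tandem insert with a terminator between the genes is workable and puts both labels on spores. Two plasmids give a mixture of doubly labeled, singly labeled and dark spores. This is not a like-for-like comparison, because which protein carries which fluorophore also differs and could contribute, so the tandem design is not established as better.

4. Select a few hundred spores in brightfield, then score fluorescence against an untagged control. Report the labeled fraction p among n spores, with standard error sqrt(p(1 − p)/n), and repeat with independent preparations.

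5. Test function in a deletion mutant, with the untagged gene as a control. A fusion can localize alongside the native protein yet fail to replace it, even when integrated.

Dark spores occur with plasmid-borne C-terminal CotY and ExsY fusions in Bacillus anthracis Sterne sporulated on agar. The nine-in-ten estimate applies to ExsY-mCherry integrated at amyS. In bench experience, other integrated C-terminal fusions of these proteins also label consistently. Check before relying on plasmid labeling in other species or with coat proteins. Plasmids remain useful for seeing roughly where a protein goes, since their signal is brighter and their patterns usually resemble single-copy ones.

If you need proportions from a plasmid strain, score fluorescence and test the same batch for marker retention by plating without antibiotic and patching colonies onto selective plates. Keep the plasmid if nearly all spores are labeled, improve its maintenance if the dark and drug-sensitive fractions match, and switch to integration if dark spores clearly outnumber sensitive ones.

By default, integrate a single copy under its native promoter and count labeled spores directly.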